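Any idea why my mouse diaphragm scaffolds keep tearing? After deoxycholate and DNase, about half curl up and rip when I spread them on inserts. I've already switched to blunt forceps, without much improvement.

My best bet is that they tear because you're having to uncurl them. Once the muscle fibers are cleared, mouse diaphragm is a very thin sheet that folds and clings to itself as it leaves the liquid. Pulling it open against a membrane will rip it even with blunt forceps.

Keep it flat from the start. Leave the rib rim attached and pin it to silicone at its resting size, or sandwich it loosely between nylon meshes in a cassette throughout processing. To mount it, submerge the insert in a dish of PBS, float the scaffold into place and slowly draw off the liquid so it settles flat. Trim the ribs just before this transfer, leaving a margin to hold. If it lands folded, refloat it rather than dragging it.

The next possibility is overprocessing. If the sheets are mushy or fray under liquid, halve the deoxycholate time or drop a cycle, use gentle rocking and confirm that DNA removal is still adequate. If they're sticky and stringy instead, suspect leftover DNA or gelled deoxycholate. Rinse the detergent out thoroughly before DNase, and make sure the enzyme buffer contains magnesium and calcium.

Small dissection nicks could also explain why only half fail. Inspect each diaphragm under a dissecting scope before processing and note where it later rips. Tears from existing nicks point to dissection, tears at your grip point to handling, and tears all over suggest overprocessing. Cut the liver and heart attachments rather than pulling them away, since the central tendon is easily damaged.

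For a quick test, split three or four diaphragms, processing one half as usual and the other in mesh with floating transfer. If the supported halves still tear with milder treatment, leave them on a mesh backing for culture. A sterile ring resting on the edges will stop them curling or floating when you add medium.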